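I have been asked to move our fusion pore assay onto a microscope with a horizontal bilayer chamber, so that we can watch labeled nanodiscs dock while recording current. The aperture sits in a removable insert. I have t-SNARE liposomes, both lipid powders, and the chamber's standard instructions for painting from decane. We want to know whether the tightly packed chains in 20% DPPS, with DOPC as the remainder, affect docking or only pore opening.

My first problem is getting DPPS into the membrane. Painting needs dissolved lipid whichever way the aperture faces, and DPPS barely dissolves in decane. DOPS would dissolve, but I would lose the packing I am supposed to examine.

I will therefore suspend the lipids in pure water at 30 mM and mix 5 µL with 1 µL of t-SNARE liposomes. That droplet goes over the aperture and dries flat under vacuum for an hour. Then I will mount the insert, add buffer on one side, push a little through to open the plugged hole, and fill the other side. Only then will I brush on plain decane to reseal it. Nanodiscs go in after thinning, a cis buffer exchange, and a quiet baseline.

My DOPS controls will get identical handling. I cannot assume this transfers to our insert, and sealing does not establish composition. Before imaging, I will check that calcium stabilizes synaptotagmin-1 pores in DOPS but not DPPS, while synaptotagmin-7 still responds in DPPS.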